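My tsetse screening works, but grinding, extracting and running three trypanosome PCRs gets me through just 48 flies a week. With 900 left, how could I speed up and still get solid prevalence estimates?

Replace the three PCRs with one ITS1 PCR and move to 96-well plates. ITS1 separates the main trypanosome groups by band size, and two plates a week would finish your flies in five to six weeks while keeping individual results.

- If you grind whole flies, consider just the head plus proboscis. It yields T. vivax, T. congolense and T. brucei with less grinding, and avoids abdominal blood meal residue that inflates prevalence, though it misses midgut-only infections.
- Grind in a bead mill, or cut up the tissue and digest overnight with proteinase K.
- Extract with a plate kit or magnetic beads. Chelex is cheaper, but may need a 1:10 dilution to relieve inhibition.
- Use a multichannel pipette and matching gel combs, with extraction blanks and a positive control on each plate. Spin plates before unsealing to limit cross-contamination.
- Keep your specific PCRs for positives that need confirming or subtyping.

First run about 48 existing extracts, including weak positives, because ITS1 can be less sensitive, particularly for T. vivax with some primers. Check the new extraction on split homogenates too, so that earlier and later results stay comparable. If you switch to heads, test some matching abdomens and report head and whole-fly prevalence separately.

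If prevalence so far is below about 5%, you could also pool lysate aliquots in fives before extraction and retest members of positive pools, which at least halves the tests. Check that a weak positive survives that dilution. Above 10 to 15%, pooling saves too little to bother.

If you only need overall prevalence, a random 400 flies gives about ±3 percentage points at 10%.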